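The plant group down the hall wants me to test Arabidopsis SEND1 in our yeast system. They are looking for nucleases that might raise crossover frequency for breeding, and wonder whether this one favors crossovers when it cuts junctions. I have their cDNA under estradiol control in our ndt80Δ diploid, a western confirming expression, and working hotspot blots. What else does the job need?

It needs a quiet background, or I could hand them a false hit. Our arrested cells never stop making breaks, and SEND1 would probably cut newly formed noncrossover precursors too. Compared with uninduced cells, it could seem to add only crossovers despite having no preference.

So I will introduce Rec104 anchor-away, let junctions accumulate until most cells are synapsed, and add rapamycin. Estradiol goes in only once products have stopped accumulating, which my pilot should place about an hour later. Then I will divide that flask's new crossovers by its new noncrossovers. Roughly one means no preference.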